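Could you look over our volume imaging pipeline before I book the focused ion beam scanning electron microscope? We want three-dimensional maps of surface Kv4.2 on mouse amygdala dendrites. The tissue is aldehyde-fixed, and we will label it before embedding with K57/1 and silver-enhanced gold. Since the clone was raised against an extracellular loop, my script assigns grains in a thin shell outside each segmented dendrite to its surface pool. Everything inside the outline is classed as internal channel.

Your shell is probably on the wrong side. In aldehyde-fixed rodent amygdala, K57/1 grains line the cytoplasmic side of extrasynaptic membranes, in spite of the immunogen. Your script would call most plasma membrane labeling internal, and might credit a dendrite with grains lying just inside its neighbor. I would proceed in this order.

1. Prepare a small permeabilized batch. Use 4% formaldehyde, 0.05% glutaraldehyde and picric acid, then sucrose cryoprotection and freeze-thawing.
2. Turn off the classifier and export each grain's signed distance to the nearest plasma membrane, with negative values meaning cytoplasmic. Use only places where the membrane is sharply resolved in cross-section. Plot both sides, expecting a peak just inside. This is the check that most affects your maps.
3. Put sections labeled with an antibody against the intracellular C-terminus of Kv4.2 through the same pipeline. Compare the side and the distribution over somata, shafts and spines.
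4. Verify the compartment without silver grains. K57/1 peroxidase product should lie within dendrites. If you use SDS-digested replicas, examine both faces and expect gold on the protoplasmic one. Grain size and cutting angle cannot explain agreement across these techniques.
5. Image identically treated Kv4.2 knockout tissue, ideally identifying the relevant cells with an independent marker. Accept the inner band if it is lost there and matches the C-terminal antibody.
6. Rebuild the shell around the validated peak and call those grains plasma membrane-associated. Reserve the internal class for deeper grains, and fix the boundaries before running the full volumes.
7. Render observed grains separately from any symbol for the predicted epitope.

Support for this pattern is narrow and qualitative, so let your own distances set the shell, and repeat the check if you change antibody or fixation. Nobody has demonstrated its cause, and it does not establish that the loop is intracellular in living neurons.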